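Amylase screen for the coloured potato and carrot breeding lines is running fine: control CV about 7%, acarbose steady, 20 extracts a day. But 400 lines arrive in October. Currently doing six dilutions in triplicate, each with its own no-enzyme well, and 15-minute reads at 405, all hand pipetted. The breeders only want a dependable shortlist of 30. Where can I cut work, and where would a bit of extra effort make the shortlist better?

Screen all 400 at one dose, then run full curves on the best 60.

- Choose the dose that best reproduces your existing rankings, probably near the median IC50, on an equal dry weight basis.
- Run duplicates on separate plates with a multichannel pipette, keeping uninhibited controls, acarbose and a reference extract on each. That's about ten plates.
- Read kinetically, since slopes cancel steady colour. Drop individual no-enzyme wells if your existing ones are flat, keeping them for browning or cloudy extracts.

Black carrot extracts can inflate rates at 405 nm despite blanks, hiding inhibitors. Yours may not, so before October, check a few apparently inactive purple lines by HPLC or calorimetry. If they inhibit, rescreen similar lines that way before rejecting them.

Spend the savings on extracting three separate roots or tubers per finalist, because biological variation probably exceeds your 7%. Rank the crops separately, and confirm with starch before choosing 30, as inhibition can depend on substrate. Steam or freeze-dry samples consistently on arrival to limit browning.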